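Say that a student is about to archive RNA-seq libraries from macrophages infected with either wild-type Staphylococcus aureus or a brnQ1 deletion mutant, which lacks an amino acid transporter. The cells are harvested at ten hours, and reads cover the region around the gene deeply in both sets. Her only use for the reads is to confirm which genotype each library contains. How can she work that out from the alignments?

Reads come from transcripts, and transcripts copy the genome. Read abundance therefore depends on expression, while read sequence reflects genotype.

An uptake mutant's broad failure to induce genes in a host matters when low abundance is taken as evidence of specific regulation. This student is asking only about sequence.

An intact gene can yield reads from within the deleted interval. A deletion allele cannot, but it can yield reads spanning the new junction. She should align to both alleles, calling libraries with internal reads wild type and those with junction reads instead mutant.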